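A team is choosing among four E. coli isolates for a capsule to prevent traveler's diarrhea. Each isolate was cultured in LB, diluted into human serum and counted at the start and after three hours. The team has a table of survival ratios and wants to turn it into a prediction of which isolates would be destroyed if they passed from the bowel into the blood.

Measure each isolate again after growth in M9 with 0.4% glucose, alongside LB. The reason follows from how the counts arise.

If cells divide at an average rate g and die at an average rate k, then F = CFU(t)/CFU(0) = exp[(g − k)t]. Both rates can depend on the state in which cells enter serum, so F describes a strain together with its growth history. If changing the medium brings k below g, F crosses one and killing becomes multiplication. This can happen with probiotic E. coli. Because the shift varies by strain, no common factor can correct the LB table.

The history you want is growth in the intestine. Minimal medium appears to approximate it better, although the mouse evidence is narrow and the mechanism is unknown. Where possible, check with washed fecal cells from mice carrying only that isolate. Skip regrowth, which would give them a new history.

Assay each preparation promptly in normal and heat-inactivated serum. The value log₁₀(F inactivated/F normal) estimates complement's contribution. Rank the isolates on their highest uncapped F in normal serum.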